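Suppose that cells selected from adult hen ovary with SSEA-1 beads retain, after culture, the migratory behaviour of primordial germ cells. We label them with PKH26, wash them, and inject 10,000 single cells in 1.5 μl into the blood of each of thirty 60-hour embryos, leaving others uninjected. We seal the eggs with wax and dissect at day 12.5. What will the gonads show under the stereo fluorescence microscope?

Injection into the blood was developed for embryonic primordial germ cells. It relies on cells that can circulate, leave the vessels and follow signals to the genital ridge while the host is receptive. Adult ovarian cells would not automatically do this, but that behaviour is granted here. At 60 hours the host's own germ cells are completing the same journey, and 10,000 single cells in 1.5 μl is a workable dose. The embryo is also too immature to reject them.

One concern is that any labelled cells might lodge passively, or pass dye to host cells, and so mimic homing. To explain the result, this would have to produce distinct foci concentrated in the gonads ten days later. Washing removes most free dye, single cells are less prone to lodge than clumps, and the early gonads receive little of the circulation. Stray cells and engulfed debris may contribute occasional spots, but are unlikely to rival active homing. Uninjected embryos control only for autofluorescence, so labelled fibroblasts would be the comparison if homing itself needed proving.

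The method also relies on the label lasting. PKH26 is stable in membranes but roughly halves with each division, and germ cells multiply considerably by day 12.5, especially in the left ovary. Rapidly dividing descendants may therefore fade from view. Losing all signal would require nearly every brightly labelled founder to divide many times, whereas uneven division and dye retained in internal vesicles should leave visible spots.

The likeliest result is scattered red-orange fluorescent spots or small clusters in the gonads of at least some, and probably many, surviving injected embryos, often more on the left. Uninjected gonads should show only diffuse background. The spots will be consistent with colonisation, but will understate donor descendants and will not establish that the cells can form functional gametes.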